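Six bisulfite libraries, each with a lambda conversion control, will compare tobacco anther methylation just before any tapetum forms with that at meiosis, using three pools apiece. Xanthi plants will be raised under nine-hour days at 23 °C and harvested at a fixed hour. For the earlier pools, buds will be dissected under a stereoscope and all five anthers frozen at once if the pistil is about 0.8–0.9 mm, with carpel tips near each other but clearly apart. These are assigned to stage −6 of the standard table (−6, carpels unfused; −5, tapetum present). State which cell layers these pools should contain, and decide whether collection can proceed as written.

An anther just short of forming tapetum should have an epidermis, a primary parietal layer or its secondary parietal derivatives, and sporogenous cells, around developing connective and vascular tissue. It should lack a distinct tapetum and meiocytes. Only a round or so of parietal division and differentiation separates that anatomy from the one the early pools must exclude.

Under the stereoscope, however, none of these layers is visible. The bud is opened, its pistil is measured, and the gap between its carpel tips decides its fate. The anther's own cells may already have divided, since carpel closure does not control them. The table records a correspondence between two organs in its source material, and nothing stated shows that it holds for Xanthi under nine-hour days at 23 °C. Tips already near each other also suggest proximity to the next stage, where tapetum is present. Even a modest offset could therefore cross the boundary that defines the experiment.

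The anthers are then frozen at once, leaving little time for dissection to alter methylation, while the fixed harvest hour controls daily variation. Later, lambda reports bisulfite conversion. Those steps are sound, but all five anthers have by then been ground up, and no anatomy remains to inspect. Three pools chosen by the same criterion could agree closely while all containing young tapetum. Their methylation profiles would not reliably expose the mistake, and changes accompanying tapetum formation would be partly absorbed into the baseline.

The expected epidermal, parietal and sporogenous layers are thus a prediction, and early tapetum remains a real risk. Collection of the early pools should wait for one calibration, in which anthers are sectioned from several of these plants at pistil lengths below, within and above 0.8–0.9 mm, with carpel appearance recorded. If that interval consistently shows parietal layers without tapetum, collection can proceed as written. If tapetum is already forming, the criterion should move to the largest pistil size at which it is consistently absent.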